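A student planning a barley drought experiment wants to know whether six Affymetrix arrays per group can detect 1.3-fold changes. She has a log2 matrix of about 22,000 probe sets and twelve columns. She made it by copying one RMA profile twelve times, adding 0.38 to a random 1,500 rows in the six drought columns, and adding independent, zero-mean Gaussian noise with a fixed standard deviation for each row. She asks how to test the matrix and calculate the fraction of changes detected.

The right test follows from how the numbers arose. Each entry is x = b + δz + e, where b is the row's baseline, z is 1 for drought and 0 otherwise, δ is 0.38 or zero, and e is noise.

Separately hybridized arrays can carry another term, an array-specific bias that varies with intensity and survives RMA, particularly when most regulation goes one way. That term can make unchanged genes significant and calls for lowess correction on rank-invariant genes. Her changes are all upward, but every column descends from the same profile, and nothing was normalized after the changes were added. Whatever bias that profile had belongs to b and cancels on subtraction. Ordinary testing is therefore correct.

1. For each row, calculate D, the drought mean minus the control mean. Its expectation is δ at every intensity.
2. Each mean averages six independent errors of variance σ², so D has variance σ²/3. Estimate σ² by s², the average of the two within-group sample variances.
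3. Form t = D/√(s²/3). Because the errors are Gaussian, this follows a t distribution with ten degrees of freedom when δ is zero. Obtain two-sided p-values.
4. Sort the N p-values, find the largest k for which the kth is at most 0.05k/N, and call the first k significant. The rows have independent errors, so this controls the FDR at 0.05.
5. Divide the number of altered rows called significant by 1,500 to estimate power. Also record the proportion of calls that came from unaltered rows.
6. Regenerate the noise a few hundred times and average both quantities. If power is inadequate, repeat with n columns per group, using variance 2σ²/n and 2n − 2 degrees of freedom.

The answer is only as realistic as her standard deviations, which should reflect variation between independently grown plants.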